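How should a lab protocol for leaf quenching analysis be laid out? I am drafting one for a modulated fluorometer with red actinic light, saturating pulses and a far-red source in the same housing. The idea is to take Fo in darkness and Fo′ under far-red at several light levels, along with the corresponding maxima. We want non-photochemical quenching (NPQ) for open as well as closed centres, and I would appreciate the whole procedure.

Your Fo is taken with far-red off and your Fo′ with it on. If that source also raises the measuring intensity slightly, Fo′ will be inflated and open-centre NPQ underestimated, because fluorescence tracks the beam. Were the real Fo/Fo′ 1.10, just 2% extra signal would cost roughly a fifth of your result. Steps 1 and 2 therefore deserve the most care.

1. At working settings, turn far-red on and off several times on an inert fluorescent standard and a non-fluorescent blank. Omit step 2 if neither reacts.
2. Try subtracting any blank offset and dividing far-red readings by the on/off ratio the standard still shows. If this also eliminates the jump on a standard of different brightness, use it for leaves.
3. Dark-adapt plants overnight and record Fo and Fm.
4. Run a light series. One option is 10-minute red steps from 25 to 1,135 µmol m⁻² s⁻¹.
5. After each step, interrupt the red for 10 seconds and read Fo′ under far-red. With centres reopened, take F′ immediately before a 1-second pulse of 8,000 µmol m⁻² s⁻¹ and Fm′ during it.
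6. Apply any far-red correction. You can then allow for photosystem I, for example by subtracting a constant estimate from every reading.
7. Compute NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.
8. Check for relaxation by regressing Fm/F′ − 1 on Fm/Fm′ − 1. Pairs must fall within a second, with centres nearly fully and equally open before each pulse. The slope estimates NPQopen/NPQclosed, and the intercept approaches Fm/Fo − 1.

In wild-type Arabidopsis, corrected NPQopen sits about a third under NPQclosed, and this is not caused by relaxation during reopening. The slope agrees with that direct ratio, but shares its corrected inputs and cannot vouch for step 2. Because the gap differs among genotypes, have your protocol report both values and never convert one into the other.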